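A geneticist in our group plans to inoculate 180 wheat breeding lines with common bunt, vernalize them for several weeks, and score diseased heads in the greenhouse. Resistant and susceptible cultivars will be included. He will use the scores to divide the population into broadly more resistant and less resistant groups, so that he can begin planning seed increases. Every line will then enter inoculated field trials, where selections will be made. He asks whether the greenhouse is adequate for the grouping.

He should go ahead with the greenhouse grouping. Indoor and field bunt scores of breeding lines correlate well, and a broad ordering is all he needs at this stage.

The greenhouse becomes a hazard when a fixed threshold is used to reject resistance. Following long, constant cold, several genes can exceed 10% diseased heads indoors while remaining effective against the same spores in the field. A good overall correlation offers no protection against those individual mistakes, so a breeder who meant to discard genes would first need to compare each line's verdict in both settings.

Here, every line goes to the field regardless of its group, and selection takes place there. A line that looks worse indoors than it really is outdoors will still have its chance to show that. The cost of misplacing it is a small adjustment to the seed increase plan, and no gene is lost. An extra paired trial before grouping would add a season without changing which lines advance. He should confirm that his checks separate clearly, form the two groups, and send all 180 lines on.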